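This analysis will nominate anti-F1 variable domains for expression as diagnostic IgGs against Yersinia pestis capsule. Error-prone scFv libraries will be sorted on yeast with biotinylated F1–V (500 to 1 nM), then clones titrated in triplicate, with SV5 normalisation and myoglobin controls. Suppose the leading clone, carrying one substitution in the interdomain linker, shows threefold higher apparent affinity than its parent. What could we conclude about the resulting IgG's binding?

I first want to know which part of this clone would reach the IgG. Its only substitution lies in the linker joining VH to VL. Reformatting discards that linker and places each variable domain on its own constant region, so the clone and its parent would yield identical IgGs.

The threefold gain could still be real on yeast. A linker change can improve VH–VL pairing, increase the correctly folded fraction or encourage scFvs to pair with each other, adding avidity against multimeric F1–V. SV5 normalisation corrects for display level and myoglobin checks nonspecific binding, but neither shows that a gain is transferable.

I also wonder whether binding to recombinant F1–V will carry over to native capsule. That needs checking for any candidate, including excluding recognition of V, but it cannot create a difference between two identical antibodies.

I would conclude that this IgG will bind just as the parental IgG does, with none of the threefold improvement. I wouldn't express it as a separate candidate. I would nominate clones with substitutions within VH or VL, then compare their IgGs with the parent on native F1.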